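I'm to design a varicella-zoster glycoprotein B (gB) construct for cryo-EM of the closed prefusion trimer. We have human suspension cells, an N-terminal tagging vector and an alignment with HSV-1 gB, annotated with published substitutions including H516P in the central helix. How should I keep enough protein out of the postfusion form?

Blocking one shape means interfering with parts that other shapes may need, and shared parts fail together. Deleting a polymerase loop can cripple the enzyme simply because the cut includes a DNA-contacting hinge residue.

In HSV-1, both closed and postfusion gB need straight central helices. That's probably why H516P traps an open, primed intermediate. I suspect a copied proline would cost me the closed state too.

I'll start with full-length wild type in DDM/CHS at pH 8, which leaves HSV-1 gB about 80% closed. To learn whether that carries over, I'll subclassify particles and count those with straight helices and sealed apices. If they're scarce, I'll try the proline-free equivalent of S392C/A527C, the disulfide that closes HSV-1 gB uniformly, and compare its map with wild type.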